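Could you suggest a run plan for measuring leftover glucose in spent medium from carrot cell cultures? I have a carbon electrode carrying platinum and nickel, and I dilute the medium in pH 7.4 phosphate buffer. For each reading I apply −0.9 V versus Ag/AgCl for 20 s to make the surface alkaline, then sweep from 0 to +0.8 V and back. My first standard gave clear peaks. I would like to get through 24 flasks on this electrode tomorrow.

If you run the flasks back to back, the later ones will seem to contain less glucose than they do. The likely cause is gluconate, which forms from the oxidation product and clings to oxidized nickel. Your platinum mainly supplies hydroxide, so the oxidative cleaning usual for platinum targets the wrong metal. Even 0 to +0.2 V makes reuse worse, and your −0.9 V pulse will not stop the decline.

After every sweep, hold −0.2 V for 60 s in the same unstirred liquid. Only then change the solution and pulse again. Run five complete cycles in fresh buffer before your standards. Calibrate on the absolute ratio of the anodic current near +0.7 V to the cathodic current near +0.5 V, and dilute samples into its linear range.

That hold is a starting value with limited support. Today, repeat your top standard on separate electrodes, with no hold and with holds near −0.2 V, and keep the setting whose raw currents drift least. Then check blanks and recovery from spiked medium.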